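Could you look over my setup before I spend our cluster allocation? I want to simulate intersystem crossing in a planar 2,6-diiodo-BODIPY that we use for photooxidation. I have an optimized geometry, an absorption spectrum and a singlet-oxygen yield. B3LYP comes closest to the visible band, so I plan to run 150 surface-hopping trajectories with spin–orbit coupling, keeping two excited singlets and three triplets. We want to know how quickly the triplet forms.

Widen the benchmark first. Your five states are probably all ππ*, coupled by only a few cm⁻¹. Their strong partners, at hundreds of cm⁻¹, are iodine lone-pair (nπ*) states roughly 2 eV above S1. These have charge-transfer character, and B3LYP can put them over 1 eV too low while fitting your spectrum. Mixing scales as (coupling/gap)², so halving a gap roughly quadruples it.

1. Compute about ten singlets and ten triplets with ADC(2). Add roots until both iodines' nπ* states and the lowest C–I σ* excitations appear.
2. Repeat with B3LYP, M06-2X and BHLYP, keeping the triple-zeta basis and iodine pseudopotential fixed. Use the Tamm–Dancoff approximation if your trajectories will.
3. Match states by orbital character. Reject functionals that badly underestimate nπ* or σ* energies, even if the survivor puts S1 0.4 eV too high.
4. Propagate enough states to include the strongly coupled ones.
5. Recheck energies and couplings toward the excited-state minimum and along out-of-plane bends.

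Keep B3LYP for absorption. The functional's effect on crossing times is not established, so compare small trajectory batches if affordable.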